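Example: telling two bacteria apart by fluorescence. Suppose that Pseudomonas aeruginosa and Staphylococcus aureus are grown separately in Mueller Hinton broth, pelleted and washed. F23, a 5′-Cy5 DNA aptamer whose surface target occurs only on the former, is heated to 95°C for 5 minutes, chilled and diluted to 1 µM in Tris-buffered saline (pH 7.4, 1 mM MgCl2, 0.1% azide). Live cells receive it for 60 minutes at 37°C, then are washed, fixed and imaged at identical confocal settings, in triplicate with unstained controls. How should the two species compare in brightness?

Brightness depends on how much Cy5 remains on each cell after washing, so the main question is whether the aptamer survives and folds during the hour with live bacteria. Spontaneous breakdown is negligible. DNA tolerates five minutes at 95°C and an hour at 37°C near neutral pH, and the heating and chilling, followed by buffer containing salt and magnesium, are an ordinary way to refold an aptamer.

Enzymatic breakdown deserves more thought, because both species can release nucleases and magnesium supports some of them. However, the broth and the enzymes secreted into it are largely removed by washing. The potent nuclease of S. aureus needs calcium, which is not supplied, and since the species are stained separately it never meets the probe intended for P. aeruginosa. To erase the positive signal, residual activity from washed P. aeruginosa would have to destroy most of a 1 µM pool, probably a large excess over the surface sites, or strip the bound probe within an hour. Some trimming is plausible, but loss on that scale is unlikely in a nutrient-free buffer.

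Background could also narrow the contrast. Damaged cells of either species may admit labelled DNA, and Cy5 can stick weakly to surfaces. This would have to affect most S. aureus cells, at a level rivalling specific binding, to change the comparison. An hour in 0.1% azide inhibits metabolism without generally breaking membranes, so scattered bright cells are more likely than widespread staining. The unstained controls account for autofluorescence, though they do not measure probe sticking.

P. aeruginosa should therefore be clearly brighter in the Cy5 channel, with signal associated with the cell surface, while S. aureus should be dim and near its unstained control. The exact ratio depends on target abundance and retention through the washes, and cannot be predicted from these details.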